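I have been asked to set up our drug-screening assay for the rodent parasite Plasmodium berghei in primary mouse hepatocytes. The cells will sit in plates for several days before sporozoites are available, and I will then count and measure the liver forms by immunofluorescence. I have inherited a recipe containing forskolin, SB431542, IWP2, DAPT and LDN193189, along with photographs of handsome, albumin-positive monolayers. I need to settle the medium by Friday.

Everything recommending this recipe describes uninfected cells. That bothers me, because in human hepatocytes it preserves differentiation yet supports P. falciparum schizont numbers and size poorly, although SB431542, IWP2 and DAPT each help alone. Neither handsome cells nor good ingredients can vouch for a mixture.

Rodent parasites may respond differently, so I will test each compound separately against my base medium, scoring parasite counts and areas. Any blend must then beat both the base and its best ingredient, using one hepatocyte preparation and one sporozoite batch per comparison.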